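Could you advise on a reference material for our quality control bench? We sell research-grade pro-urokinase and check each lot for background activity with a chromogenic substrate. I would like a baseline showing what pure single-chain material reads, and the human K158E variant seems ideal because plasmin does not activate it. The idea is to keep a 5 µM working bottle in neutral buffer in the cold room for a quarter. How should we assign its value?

That bottle could drift upward and make poor lots look acceptable. Urokinase seems able to cleave its precursor after position 158 even with glutamate there. Within weeks in the cold, the resulting two-chain enzyme can supply most of your supposed baseline.

Make up the reference in PBS, pH 7.4, plus 10 mM benzamidine as soon as it is purified and dialyzed. On each testing day, pass one portion through a size-exclusion column into plain buffer and read it immediately. Separation must be complete, because leftover benzamidine would set the baseline too low. Never save the eluate for another day.

Assign the value from newly made material, using 100 nM protein and 50 µM substrate at 37 °C with a blank and a two-chain standard. It may well be only an upper limit. Include reduced and unreduced gel lanes each time, since activated enzyme elutes with the precursor.

The case for mutant activation rests on small rate changes and mass spectrometry, and benzamidine has no established shelf life for this use. Chart the reference's activity against its age, and retire it when the increase exceeds replicate error, even if the gels look clean.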